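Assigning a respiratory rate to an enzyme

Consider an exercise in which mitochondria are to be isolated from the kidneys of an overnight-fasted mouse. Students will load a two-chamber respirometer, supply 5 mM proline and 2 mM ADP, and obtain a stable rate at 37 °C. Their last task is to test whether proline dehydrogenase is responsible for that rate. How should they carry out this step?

Titrate tetrahydro-2-furoic acid (THFA) into one chamber up to 10 mM, matching each addition with vehicle in the other. Then repeat with succinate as the sole substrate to look for nonspecific effects.

The choice of compound matters most. THFA inhibits proline respiration in both kidney and liver mitochondria from mice. The alternative, 10 mM S-5-oxo, works in liver but leaves kidney apparently untouched under these conditions, despite its reliance on the same enzyme.

If the rate holds steady, assay the enzyme directly, and withhold judgement unless it is virtually inactive under the same conditions.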